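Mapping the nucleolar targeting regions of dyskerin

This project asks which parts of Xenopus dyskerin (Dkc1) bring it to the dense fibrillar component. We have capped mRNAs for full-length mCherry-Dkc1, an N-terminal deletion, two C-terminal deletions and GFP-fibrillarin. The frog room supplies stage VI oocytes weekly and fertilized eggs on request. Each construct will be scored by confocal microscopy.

1. Use embryos. Tagged Dkc1 accumulates in their nucleoli, but not detectably in oocyte nucleoli, although its partners Gar1 and Nhp2 do. Oocyte nucleoli are already built, and their dyskerin sites are probably filled and rarely vacated. That explanation is untested and the evidence is thin, so inject a few oocytes alongside if you want to check the difference.

2. Inject full-length Dkc1 with the fibrillarin control first, because a deletion can only lose targeting that its parent shows. Try 100–500 pg at the one- or two-cell stage, then titrate to the lowest clearly visible dose.

3. Image about a day later, after gastrulation, so that nucleoli have formed.

4. Subtract background and divide nucleolar by nucleoplasmic intensity in unwashed nuclei. Proceed only if the ratio clearly exceeds one, since lower values mean no enrichment.

5. Compare the three deletions with full-length protein. Check that they spare partner-binding sites, and mutate those sites separately, so that failed complex assembly is not mistaken for a lost targeting signal.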